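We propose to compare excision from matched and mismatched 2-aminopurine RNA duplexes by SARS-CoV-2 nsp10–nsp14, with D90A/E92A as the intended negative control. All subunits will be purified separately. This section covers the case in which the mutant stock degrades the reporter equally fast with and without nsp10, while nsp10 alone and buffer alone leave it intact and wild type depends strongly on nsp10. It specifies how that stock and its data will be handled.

The mutant stock will be repurified on suspicion of contaminating RNase. Its activity is indifferent to nsp10, which is what an unrelated nuclease should show and is unlike the wild-type enzyme in this assay.

Blaming RNase would be premature if the signal required both subunits. That behaviour is known from at least one D90A/E92A preparation, although it is not consistent across laboratories and each stock needs its own test. In the present case, omitting nsp10 changes nothing, so the ordinary diagnosis applies. Work will proceed as follows.

1. The affected stock will be withdrawn. Its traces will be archived but not subtracted from wild type, because the two preparations need not contain the same contaminants.
2. The nsp10 and assay reagents will be kept, since they leave the RNA intact.
3. The mutant will undergo further ion-exchange and size-exclusion chromatography with RNase-free buffers, on equipment not used for wild type.
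4. Fractions will be tested on the reporter without nsp10. Those containing full-length nsp14 and little or no nuclease activity will be pooled. A clean stained gel will not suffice, because RNase can act at levels too low to stain.
5. The pool will be assayed with and without nsp10 on both duplexes, beside nsp10 alone, a no-enzyme blank and the wild-type complex. Concentrations will be matched, and recording will extend well after wild type is complete.
6. The pool will qualify as a negative control if its mixture with nsp10 stays with the blank. A wild-type dilution series will supply the detection limit.
7. Matched and mismatched excision rates will be calculated from wild-type slopes after subtracting the corresponding blanks.

If nsp10-independent degradation survives the extra purification, we will discard the stock and prepare another.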